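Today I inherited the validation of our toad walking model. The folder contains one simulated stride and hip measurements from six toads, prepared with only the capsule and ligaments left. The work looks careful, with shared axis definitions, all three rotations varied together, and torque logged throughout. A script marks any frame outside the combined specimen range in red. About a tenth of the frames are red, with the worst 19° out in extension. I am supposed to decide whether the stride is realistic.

I cannot treat red as impossible. However careful the dissections, a living animal may walk outside the range of six dead ones, and an overshoot near 20° is credible. There is too little evidence to make that a pass mark, so I need to see what holds for toads.

My first priority is finding or recording bone poses from walking toads, preferably by biplanar X-ray. I will compare every frame, because the unmarked ones could also be poses a toad never uses.

While arranging that, I can do the following.

1. I will separate the six hips and note all three rotations at each limit.
2. I will look for sparse sampling or low stopping torques beside the red frames.
3. I will recompute each gap as arccos((trace(AᵀB) − 1)/2), using the simulated and nearest measured rotation matrices.
4. I will run each toad against the other five to see how far into the red a real hip goes. Bias common to all six will stay hidden.
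5. I will rerun the model with original and relaxed limits and report both.

Bone penetration, dislocation or a gap far beyond plausible variation would justify failing it. Otherwise, my verdict awaits living data.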